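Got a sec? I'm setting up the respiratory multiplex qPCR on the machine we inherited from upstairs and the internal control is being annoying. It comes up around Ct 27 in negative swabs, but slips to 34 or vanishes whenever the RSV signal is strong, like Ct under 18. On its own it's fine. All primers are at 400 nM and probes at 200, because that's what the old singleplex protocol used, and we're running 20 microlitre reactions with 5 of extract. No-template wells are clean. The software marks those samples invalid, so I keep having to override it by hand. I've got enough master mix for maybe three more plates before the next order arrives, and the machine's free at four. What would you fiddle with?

I'd drop the RSV primers first. Strong RSV is almost certainly using up shared reagents before the control gets going, and limiting its primers makes it plateau earlier, usually with little change in Ct.

At four, try both RSV primers at 400, 200, 100 and 50 nM, leaving the probes and everything else alone. Run each in duplicate against a strong RSV extract, one near your detection limit and a negative swab, all containing the control, plus no-template wells. That's 32 wells. My bet is 100 nM, but take the highest concentration that brings the control within about two cycles of 27 without delaying the weak RSV by more than one. Lower RSV plateaus are expected, so check the threshold.

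If that isn't enough, try control primers at 600 nM, then a multiplex master mix if yours isn't one. Should the raw control curves look healthy despite the late calls, check baseline settings and dye calibration on the inherited machine.

Use the second plate to confirm your detection limit and spike weak amounts of the other viruses into strong RSV, because the same competition could hide coinfections. That leaves one spare.

For the overrides, set a documented rule that a clear RSV positive stands without the control, but that sample's negative targets remain unconfirmed.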